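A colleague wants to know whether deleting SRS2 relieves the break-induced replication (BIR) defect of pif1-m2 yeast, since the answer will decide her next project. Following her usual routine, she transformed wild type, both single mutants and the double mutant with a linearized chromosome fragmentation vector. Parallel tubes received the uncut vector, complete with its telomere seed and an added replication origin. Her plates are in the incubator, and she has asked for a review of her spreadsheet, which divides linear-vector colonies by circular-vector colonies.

A hasty reading could show a rescue that does not exist. A circle carrying a telomere seed can give few or no transformants in pif1-m2, although it needs no repair. A low denominator inflates BIR efficiency, and zero leaves it undefined. If deleting SRS2 changed how well that circle was tolerated, her spreadsheet would report a change in BIR. Heavier plating cannot be counted on to help.

She should repeat the experiment with a CEN/ARS plasmid that has the same marker and no telomeric sequence. Portions of each competent preparation should receive 100 ng of either this plasmid or the linear vector. After dividing each count by the fraction plated, she should divide the linear yield by the seed-free yield.

All four strains, including wild type, need this control in at least three independent experiments. A plasmid that transforms better lowers every ratio, so her older values cannot be reused.

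The failure is known for one vector in S288C, and its mechanism is untested. Piloting both circles will show whether her double mutant shares it.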